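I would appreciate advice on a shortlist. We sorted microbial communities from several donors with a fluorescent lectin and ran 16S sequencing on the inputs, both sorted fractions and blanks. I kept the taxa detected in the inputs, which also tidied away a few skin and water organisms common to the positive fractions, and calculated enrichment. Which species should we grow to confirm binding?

Sorting can reveal cells too rare to detect in the input, and even contaminating cells can be sorted because they bind. Your filter may therefore have removed real binders. Keep your ranking, but recover the discarded taxa that recur across donors' positive fractions as a second, unscored list. Demote those similarly abundant in blanks or negative fractions of matched cell number, never for habitat alone. Grow candidates from both lists and require staining that a competing sugar inhibits, as should EGTA for a calcium-dependent lectin. Whether they inhabit your donors needs separate evidence.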